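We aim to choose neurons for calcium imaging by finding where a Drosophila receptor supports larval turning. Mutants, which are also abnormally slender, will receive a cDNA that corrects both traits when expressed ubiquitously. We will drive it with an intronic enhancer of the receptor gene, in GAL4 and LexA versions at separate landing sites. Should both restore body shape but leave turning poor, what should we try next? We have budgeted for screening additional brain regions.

Most reviewers would question whether the cDNA encodes the right isoform, but its ability to correct both traits answers that. My concern is that your two attempts contain a common component. When tests rest on one thing, a fault there misleads them all, and their agreement looks stronger than it is. Yeast researchers meet this when clearing, death staining and colony counts all suggest that a strain ignores a competitor. All three measure inhibition or death, so together they miss cells that respond by changing shape.

Your common component is the intronic fragment. If carrying it spoils turning, both rescues will look weak, and the screen could lead your imaging away from the very neurons you want. An enhancer taken from the gene under study can impair a behavior even in nonmutant flies, while allowing complete rescue of shape. How often this happens, and why, is unknown.

Before screening, I would measure turning in receptor-normal larvae carrying each driver and no effector, at the dosage used for rescue, beside matched driverless larvae. A deficit with both would point to the fragment. Next, obtain a sparse driver from an unrelated gene, confirm its overlap using an endogenous receptor reporter, and check that it leaves turning intact. Rescue with that driver in larvae free of the intronic construct, and if turning returns, image its receptor-expressing cells.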